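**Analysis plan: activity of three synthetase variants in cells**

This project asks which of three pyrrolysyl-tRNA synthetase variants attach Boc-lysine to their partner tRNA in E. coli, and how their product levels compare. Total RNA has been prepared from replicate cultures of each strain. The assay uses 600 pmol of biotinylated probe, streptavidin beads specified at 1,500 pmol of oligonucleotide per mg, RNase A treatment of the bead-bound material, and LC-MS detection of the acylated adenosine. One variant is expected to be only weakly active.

A hurried run could label the weak variant inactive, especially if its samples were given extra beads to improve capture. Beads beyond those needed for the probe collect little additional tRNA, and in a 21 µl digest a doubled pellet can shrink the peak two- to threefold. That loss would look just like poor charging, and it persists after volume correction. The work will therefore proceed as follows.

1. **Set the beads from the probe.** Start every strain at 1.25 × 600 pmol ÷ 1,500 pmol/mg = 0.5 mg. If lower-capacity beads must be substituted, try reducing the probe before accepting a larger pellet.

2. **Confirm the setting locally.** The penalty rests on little evidence, and its mechanism is unsettled. Assay one preparation known to contain product at 0.25, 0.5 and 1 mg, three times each. Lock in the lowest mass whose signal approaches the highest.

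3. **Settle the input.** Use 250 µg of RNA unless the weak variant is near the detection limit. In that case, increase RNA for all strains alike. Dividing by unequal inputs afterward is unreliable because the response may not be proportional.

4. **Isolate the tRNA.** Incubate RNA and probe for one hour at 50°C in 500 µl of 2× SSC at pH 4.8. Let the mixture cool, collect it on the beads, and rinse with the hybridization buffer.

5. **Digest.** Suspend the pellet in 10 µl of buffer plus 11 µl of RNase A (1.5 U/µl in 200 mM sodium acetate). End the reaction after ten minutes at room temperature with 2.2 µl of 50% trichloroacetic acid.

6. **Quantify.** Spin down, remove a set aliquot, add a set quantity of leucine-enkephalin, and record the supernatant left behind. Divide the combined 2′ and 3′ peak area by the standard's area, then multiply by total supernatant volume over aliquot volume.

7. **Interpret.** Rank the variants only if RNase-free and unrelated-probe controls lack product. Report a missing peak as undetected at that RNA input.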